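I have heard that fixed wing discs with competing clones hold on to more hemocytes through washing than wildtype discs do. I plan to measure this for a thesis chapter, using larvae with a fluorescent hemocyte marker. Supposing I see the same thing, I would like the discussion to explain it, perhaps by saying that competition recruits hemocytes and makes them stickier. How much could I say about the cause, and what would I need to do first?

I can say firmly that counts fall because washing removes hemocytes from the disc surface. Why competing discs keep more is less settled. Their hemocytes probably spread and grip more tightly, but those discs might also begin with more cells or shelter them in folds. Retention on fixed tissue therefore does not directly measure recruitment in the larva.

The expected pattern is wide scatter without washes, loss of most wildtype hemocytes after three or four gentle washes, and eventual loss from competing discs too. Results are mixed across labs, so I must establish it here before explaining it.

1. I will fix control and competing discs together for 30 minutes at room temperature in 4% paraformaldehyde with 0.05 M EGTA in PBS.
2. I will count by the fluorescent marker, since antibodies would add washes.
3. I will score both groups after zero, four and ten gentle 10-minute washes in PBS with 0.1% Tween-20, and after four vigorous washes.
4. I will calculate the competing-to-control ratio for each condition. A rise with gentle washing supports unequal retention, and a similar ratio throughout means washing is not making the contrast. A gap lost only under vigorous washing implicates force. No gap at all, with competing clones present, means I have not reproduced the effect.
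5. I will confirm any rise on fresh samples, then keep fixation and washing constant and tabulate unwashed counts beside washed ones.

A rising ratio would still not separate grip from shelter. Likewise, if a shorter fixation with more numerous, rougher washes emptied both groups, I could not blame any single change.

If the ratio does rise, I will write: "Competing discs retained more hemocytes through gentle washing, probably reflecting tighter attachment, although starting numbers and shelter in folds may contribute." I will note that labs differ, and reserve the word "recruitment" for measurements in living animals.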